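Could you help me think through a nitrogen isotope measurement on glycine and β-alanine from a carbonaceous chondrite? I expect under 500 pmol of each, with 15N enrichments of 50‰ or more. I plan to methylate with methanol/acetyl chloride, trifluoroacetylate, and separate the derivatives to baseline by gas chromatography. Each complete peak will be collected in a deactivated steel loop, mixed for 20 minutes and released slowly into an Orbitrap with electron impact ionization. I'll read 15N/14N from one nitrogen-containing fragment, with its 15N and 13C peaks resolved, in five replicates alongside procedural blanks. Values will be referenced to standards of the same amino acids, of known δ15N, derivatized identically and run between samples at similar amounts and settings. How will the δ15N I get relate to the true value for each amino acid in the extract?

Let's start with what this calibration normally handles: clean, plentiful terrestrial amino acids. It relies on sample and standard behaving alike, so we ask where a meteorite differs.

First, our molecules may be rich in deuterium and 13C. Could that leak into the 15N signal? The 13C peak sits about 6 mDa above it and is resolved, and deuterium is farther away, at about 9 mDa. Those enrichments also cancel when we divide the 15N peak by the unsubstituted one.

Second, the extract contains isomers and salts. Baseline separation handles the isomers, and whole-peak collection with mixing removes chromatographic fractionation. Salts could lower acylation yield, but our reagents add no nitrogen, and we would need a substantial yield mismatch to shift δ15N by more than a few per mil.

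Third, we have little material. A 10% terrestrial glycine blank would pull 50‰ to about 45‰, but our procedural blanks would reveal that much. Matching amounts cancels most instrumental bias.

So we should recover each amino acid's true extract δ15N within measurement uncertainty, roughly several to ten per mil depending on ion counts. That is enough to see a 50‰ enrichment clearly.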